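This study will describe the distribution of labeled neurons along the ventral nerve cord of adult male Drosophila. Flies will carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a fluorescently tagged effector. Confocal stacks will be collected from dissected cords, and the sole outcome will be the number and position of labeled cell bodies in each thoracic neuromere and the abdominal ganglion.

The line will be used without modification. It also labels a few lateral subesophageal and posterior lateral protocerebral brain neurons, which must share the credit when activation changes a behavior such as sipping. The present outcome consists only of cell bodies located in the cord, so those brain cells cannot enter it.

Stacks will be acquired at fixed settings, with effector-free siblings defining background. Each labeled cell body will be counted once and assigned to its region. Treating each fly as one replicate, we will report positions and the median and range of counts per region.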